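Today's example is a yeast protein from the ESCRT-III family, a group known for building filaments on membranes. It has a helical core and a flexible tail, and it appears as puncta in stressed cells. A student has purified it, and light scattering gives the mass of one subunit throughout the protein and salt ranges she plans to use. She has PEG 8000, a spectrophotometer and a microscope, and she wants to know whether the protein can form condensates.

Before we pipette anything, let us ask what the crowder will meet. When a protein purifies as stable rings or filaments, its flexible regions may be locked into the assembly. Crowding can then clump those assemblies and hide the subunits' ability to condense. Such a protein needs to be dissociated first, with just enough urea kept in the sample to hold it apart.

But her measurement gives the mass of one subunit. Whatever its relatives do, this protein is already free. Urea would have nothing to release, and it would weaken the interactions she hopes to detect. She should run the ordinary crowding assay.

First, she prepares protein at twice the desired concentration in 20 mM HEPES at pH 7.6. A 60 µM stock is a reasonable start.

Second, she adds an equal volume of 20% PEG and 200 mM NaCl in the same buffer. That gives 30 µM protein, 10% PEG and 100 mM NaCl. Beside it she sets up protein without PEG and a blank without protein.

Third, working at room temperature, she reads turbidity at 350 nm after five minutes and images by differential interference contrast after fifteen. The images decide the classification, since aggregates and droplets both scatter light. Spheres are candidate condensates, and irregular clumps count as aggregation under those conditions.

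Fourth, she varies protein and salt at fixed PEG to find where droplets appear and disappear.

Fifth, she tests fluidity by watching for fusion, wetting of the glass or recovery after photobleaching a labelled sample. A round object may already have partly gelled.

Finally, she keeps her claim within her evidence. Droplets in PEG would show that the protein is capable of condensing. Whether the puncta in yeast are condensates is a question for experiments in cells.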